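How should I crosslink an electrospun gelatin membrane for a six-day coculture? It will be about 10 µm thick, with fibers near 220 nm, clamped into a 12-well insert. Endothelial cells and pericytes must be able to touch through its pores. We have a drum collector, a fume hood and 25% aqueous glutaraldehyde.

Best answer: Whatever you choose has to stabilize a water-soluble material, and your reagent comes in water. When a fixative's carrier softens its target, fine features can slump before they set. Even the vapor above your bottle is humid enough to fuse bare gelatin, which could keep your two cell types apart.

Spin about 175 µm of polyvinylpyrrolidone (PVP) fibers first, starting from 10% w/v, 1.3 MDa PVP in ethanol, and spin the gelatin on top. In the hood, keep the stack in a closed chamber over the 25% solution for 90 minutes. The PVP collapses into a film, probably absorbing moisture on the gelatin's behalf, while the gelatin stays fibrous. The size of the benefit is unknown, so compare with a bare mat by electron microscopy. Clamp the stack dry, dissolve the PVP by immersion, quench in 2 M glycine for four hours, and wash twice before adding medium.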